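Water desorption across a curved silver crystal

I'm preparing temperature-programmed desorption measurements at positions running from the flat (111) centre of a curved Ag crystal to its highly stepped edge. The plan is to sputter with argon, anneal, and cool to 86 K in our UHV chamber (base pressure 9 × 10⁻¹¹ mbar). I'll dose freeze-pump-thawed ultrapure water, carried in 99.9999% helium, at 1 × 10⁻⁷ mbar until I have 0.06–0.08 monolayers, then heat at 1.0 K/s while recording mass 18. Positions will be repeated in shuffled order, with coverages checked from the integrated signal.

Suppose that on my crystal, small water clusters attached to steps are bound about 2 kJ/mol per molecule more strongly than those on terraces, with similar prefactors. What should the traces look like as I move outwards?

Water binds weakly to silver and is mobile well below its desorption temperature, so it forms hydrogen-bonded clusters that preferentially attach to steps. At the flat centre, most of your 0.06–0.08 monolayers will be in terrace clusters. Further out, an increasing share can be accommodated at steps.

For a rough barrier of 45 kJ/mol and a peak near 155 K, an extra 2 kJ/mol is a 4–5% increase, corresponding to about 7 K with similar prefactors. That is comparable to or smaller than the peak width, roughly 10 K, and water can exchange between sites during the ramp, so two cleanly separated peaks are unlikely.

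Could background CO occupy the steps first? It would need both to arrive in quantity and to stay. At your base pressure, total background exposure is only about 0.2 langmuir per hour, with CO just a fraction of that. More decisively, CO binds so weakly to silver that it will not build up at 86 K under these pressures, and it would be gone long before water desorbs. It should not affect the traces.

Moving outwards, you should see a single main peak of nearly constant area shift progressively to higher temperature, possibly broadening or developing a shoulder where terrace and step populations coexist. The shift should approach roughly 7 K at the highly stepped edge, levelling off once nearly all the water is attached to steps.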